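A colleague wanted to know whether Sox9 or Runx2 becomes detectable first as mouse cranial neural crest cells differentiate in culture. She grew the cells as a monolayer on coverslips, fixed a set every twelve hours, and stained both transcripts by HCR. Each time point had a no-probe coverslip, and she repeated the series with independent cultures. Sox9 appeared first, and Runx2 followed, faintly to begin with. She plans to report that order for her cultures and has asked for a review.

Her approach is suitable, and she can proceed with the coverslips she has.

An apparent order deserves suspicion when it comes from fixed whole mounts of dense tissue, such as embryonic facial mesenchyme. These can miss a weak transcript at early stages, possibly because probes reach the interior poorly, so the fainter gene seems to start later. Onset must then be called on fresh-frozen sections, since neither more probe nor staining in another organ validates the negative.

Her cells, however, form a monolayer. Each is directly exposed to fixative, probes and hairpins, with no overlying tissue. Sectioning would gain nothing, and the ordinary analysis applies.

1. Confirm that all coverslips received the same fixation, permeabilization, probe concentration and amplification time, so that the time points are comparable.
2. Check that Runx2, the fainter signal, was read in a channel with little autofluorescence.
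3. Use confocal images taken at constant settings, from fields chosen by the nuclear stain alone.
4. Set a threshold for each channel from the matching no-probe coverslips, and apply the same rule throughout.
5. Score the fraction of positive cells at each time point, treating each independent culture as one replicate.
6. Find the first time at which each gene reproducibly exceeds background, and confirm that the preceding time is negative. If the first sample is already positive, give onset as at or before that time.
7. Compare the two times. Genes that first appear in the same sample have an unresolved order.

If the scoring agrees with her first reading, she should report that Sox9 was detected before Runx2 by HCR in monolayer cultures sampled every twelve hours.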